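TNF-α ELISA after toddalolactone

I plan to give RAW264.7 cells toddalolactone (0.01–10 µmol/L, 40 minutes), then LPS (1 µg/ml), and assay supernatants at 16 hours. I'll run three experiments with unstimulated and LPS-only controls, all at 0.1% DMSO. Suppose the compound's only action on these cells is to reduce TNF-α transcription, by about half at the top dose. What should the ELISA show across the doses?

The ELISA measures TNF-α accumulated over 16 hours, much of it secreted in the first several. Your pretreatment puts the compound in place before that burst, and since LPS-induced TNF-α depends largely on new transcription, less message should mean less protein. Translation and shedding are also regulated, so the proportions needn't match exactly.

A fall could in principle come from damaged macrophages, but a halving would need roughly half the secreting capacity to be lost early on. You have supposed that the compound acts only on transcription, which excludes that, and the 0.1% DMSO is well tolerated and matched throughout. A more practical concern is that this much LPS usually gives nanograms per millilitre of TNF-α, above the range of most kits. Neat supernatants could flatten the differences, but routine dilution onto the standard curve deals with that.

You should see little TNF-α in unstimulated wells, a large rise with LPS, and a dose-dependent decline to roughly half the LPS-only value at 10 µmol/L, still well above baseline. The lowest doses will probably be indistinguishable from LPS alone, although where the decline begins depends on the compound's potency.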